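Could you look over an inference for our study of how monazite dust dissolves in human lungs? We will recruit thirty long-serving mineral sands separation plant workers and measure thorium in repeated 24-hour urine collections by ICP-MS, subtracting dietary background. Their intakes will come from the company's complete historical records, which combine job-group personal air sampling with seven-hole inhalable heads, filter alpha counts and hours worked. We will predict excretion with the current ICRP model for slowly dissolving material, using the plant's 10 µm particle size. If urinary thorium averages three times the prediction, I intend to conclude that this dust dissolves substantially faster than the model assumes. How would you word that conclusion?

The quantity tested is measured excretion divided by predicted excretion, and the prediction is proportional to the assumed intake. Three times as much dust inhaled would therefore look just like dust that delivers three times as much thorium to blood. The inference is only as good as the absolute calibration of the exposure records, however complete they are.

The urine side worries me less. ICP-MS is sensitive enough, repeated collections reduce daily scatter, and diet is subtracted. Stray monazite grains could contaminate a bottle, but should produce conspicuous spikes among the repeats. Swallowed dust is poorly absorbed, and the model already includes material cleared from the airways to the gut. Job-group averaging misassigns individuals, but much of that error cancels across thirty workers. Unrecorded respirator use would lower excretion, so it cannot explain an excess.

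The sampling head, however, also selects particles. Seven-hole heads can collect less coarse dust than a worker inhales, depending on air movement, and material left on their internal surfaces is never counted. The deposit then acts as an absorber of its own alpha particles. That loss should be modest for fine grains on lightly loaded filters, but grows with coarse grains and heavy loading. Both errors understate intake, and both are shared across the records, so more workers will not remove them.

Could they reach threefold? A twofold sampling shortfall with a modest counting loss would come close, although missed coarse particles contribute relatively little to the deep lung. The single 10 µm size adds further uncertainty, since a finer component would raise alveolar deposition considerably. None of these biases is demonstrated here, but the design cannot separate them from dissolution.

I would not claim faster dissolution. Write: "Urinary thorium averaged three times the ICRP prediction based on recorded intakes. This may reflect underestimated intake or lung deposition, including sampler bias, and does not by itself establish faster dissolution." I am confident that the design leaves the cause unresolved, though unsure how much of the excess the exposure estimates would explain.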